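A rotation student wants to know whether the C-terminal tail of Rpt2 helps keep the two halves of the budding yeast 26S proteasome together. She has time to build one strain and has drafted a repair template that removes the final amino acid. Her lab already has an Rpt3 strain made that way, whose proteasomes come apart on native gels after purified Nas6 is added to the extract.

**1. What is the customary design, and why does it fall short?**

Dropping the last residue displaces the carboxylate used in docking, so it seems sufficient. It sensitizes Rpt3 and Rpt5 mutants to Nas6, but gives no detectable dissociation for Rpt2. She could wrongly dismiss a tail that contributes.

**2. Which strain should she build?**

She should remove all three residues of the HbYX docking motif. That strain is viable and retains enough 26S to assay, so the milder allele would give her ambiguity for no necessary gain in material.

**3. How should she test it?**

She should prepare mutant and wild-type extracts with 1 mM ATP and 5 mM magnesium chloride, add 0, 0.1 and 1 µM Nas6, and immunoblot native gels for regulatory and core particles. A weakened interface shows as fewer doubly capped proteasomes and more free regulatory particle than in that strain's untreated extract. Expect a smaller response than in her Rpt3 control. That ranking is qualitative, so she should run both strains together.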